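Sequence sample tags more deeply, see more cells labelled as pairs, and you might think detection has improved. But the true number of pairs hasn't changed. Some programs are miscalling single cells, possibly by taking faint contamination for another tag.

Or try disrupting malaria parasite genes and call each failure essential. Some constructs simply don't work, however often you try, so dispensable genes swell your list. In both cases, false exceptions accumulate, and extra effort doesn't clear them.

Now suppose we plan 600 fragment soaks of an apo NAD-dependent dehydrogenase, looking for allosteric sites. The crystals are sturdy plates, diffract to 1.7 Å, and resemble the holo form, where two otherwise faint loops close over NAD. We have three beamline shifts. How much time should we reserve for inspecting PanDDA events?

Notice that we too are collecting exceptions, this time to average density. Unbound crystals are our single cells and dispensable genes, and restless loops make them look special. The mechanisms differ, but the arithmetic carries over. More soaks will bring more false events, and we could spend most of our inspection time rejecting bits of protein.

So change the crystals before fixing the timetable. Good diffraction doesn't make an apo form uniform, and we don't need its cofactor pocket. Co-crystallize with saturating NAD, say 5 mM. Begin the first shift with about 40 solvent-only crystals and some fragment soaks, confirm that the loops stay ordered and quiet, and budget inspection from that pilot's event rate.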